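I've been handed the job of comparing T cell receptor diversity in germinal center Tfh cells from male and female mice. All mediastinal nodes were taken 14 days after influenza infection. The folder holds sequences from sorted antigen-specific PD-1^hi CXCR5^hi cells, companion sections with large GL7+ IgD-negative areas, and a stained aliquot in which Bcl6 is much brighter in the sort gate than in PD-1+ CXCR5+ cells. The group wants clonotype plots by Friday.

Can I trust the sort label? This gate misleads around days 6–7, when cells with merely intermediate Bcl6 occupy it before germinal centers form. Labs disagree somewhat about that pattern, so one's own samples are the thing to check. Mine all come from day 14, with germinal centers visible and Bcl6 well above intermediate, which settles it. These are GC-Tfh cells, and the ordinary gate is right. I'll call clonotypes, subsample to equal depth, calculate diversity per mouse and compare the sexes as requested.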